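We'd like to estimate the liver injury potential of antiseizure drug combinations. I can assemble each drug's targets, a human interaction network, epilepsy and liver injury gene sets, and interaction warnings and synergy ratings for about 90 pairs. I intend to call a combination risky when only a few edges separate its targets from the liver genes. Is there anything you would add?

I suspect that rule could point you backwards. Among kinase inhibitor and taxane pairs, synergistic ones without warnings generally sit closer to toxicity and disease genes than antagonistic ones with warnings.

My first try would be a random walk from each pair's combined targets, restarting half the time, then preranked enrichment of non-target genes above the curve's elbow. For those cancer drugs, liver scores then mostly favour warned pairs, though heart and nerve scores don't.

Score reserved warned and unwarned pairs both ways, matching synergy and class. Stay with edge counts if they dependably pick out warnings and enrichment adds nothing.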